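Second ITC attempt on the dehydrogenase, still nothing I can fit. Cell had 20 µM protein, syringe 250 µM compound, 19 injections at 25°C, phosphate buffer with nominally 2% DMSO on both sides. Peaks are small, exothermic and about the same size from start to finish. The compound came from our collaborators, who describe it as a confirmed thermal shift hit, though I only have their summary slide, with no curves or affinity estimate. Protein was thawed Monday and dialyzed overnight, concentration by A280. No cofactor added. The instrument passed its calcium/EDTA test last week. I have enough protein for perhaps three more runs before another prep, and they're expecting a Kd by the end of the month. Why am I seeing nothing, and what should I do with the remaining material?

You're probably seeing only dilution heat, because binding is weak or needs the missing cofactor. Near-zero binding enthalpy at 25°C is also possible.

1. Titrate compound into dialysate with carefully matched DMSO. Identical peaks confirm background and cost no protein.
2. Ask your collaborators for their curves, buffer, compound concentration and cofactor.
3. Run a thermal shift dose series alone and with oxidized or reduced cofactor, which also checks folding. Shifts of 1 to 2°C can be nonspecific and detergent-like. This varies by protein, so check yours with CHAPS at matching concentrations. A similar shift leaves the hit unconfirmed.
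4. If a condition works, repeat ITC there, with any cofactor saturating and matched on both sides, and 1 to 2 mM compound if soluble. If that's flat, try 15°C.

Save the last portion for inhibition kinetics or MST, and warn the collaborators now that you may only get a Ki or a lower limit on Kd.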